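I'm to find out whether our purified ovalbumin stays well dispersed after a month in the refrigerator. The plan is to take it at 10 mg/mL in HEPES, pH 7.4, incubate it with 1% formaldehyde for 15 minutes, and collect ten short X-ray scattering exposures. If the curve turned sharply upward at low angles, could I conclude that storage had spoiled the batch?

There is a reactive step between the stock I care about and the sample I'd measure, and nothing bypasses it. Anything that bonds suspended particles internally may bond them to each other as well. Isolated nerve terminals come to mind. They clump even during short, cold formaldehyde fixation, probably because the chemistry continues after quenching, and their apparent size grows.

My suspended particles are ovalbumin molecules. A steep upturn would indicate large aggregates, but wouldn't tell me whether they took a month to form or a quarter of an hour. I could throw away good protein and rewrite a sound storage procedure.

I can't borrow this dose from cell work, because 1% formaldehyde can itself aggregate purified protein within 10 minutes. I'll measure untreated stock first, beside fresh protein. If we still need cross-linking, I'll use BS³, since curves stay essentially the same at 1-10 mM for up to an hour. I'll dissolve it fresh, start with 1 mM for 30 minutes, and quench with 20-50 mM Tris, pH 8. Should formaldehyde be compulsory, I'll limit it to 0.1% for 10-20 minutes. Either way, I'll reject any condition that raises low-angle intensity above the untreated curve.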